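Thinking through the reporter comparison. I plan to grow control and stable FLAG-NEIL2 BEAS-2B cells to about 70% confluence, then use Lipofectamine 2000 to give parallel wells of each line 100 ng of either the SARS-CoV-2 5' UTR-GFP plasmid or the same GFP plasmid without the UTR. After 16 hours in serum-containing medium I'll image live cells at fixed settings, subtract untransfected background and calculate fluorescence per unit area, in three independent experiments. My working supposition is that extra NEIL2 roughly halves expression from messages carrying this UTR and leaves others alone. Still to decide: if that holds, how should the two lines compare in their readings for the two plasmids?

Transient reporter comparisons work most simply in uniform, readily transfected cells, where fluorescence per area tracks expression per delivered plasmid. They rely on comparable delivery, comparable cell coverage and a signal within the detector's linear range. BEAS-2B cells are adherent and transfectable, but a stable derivative can differ from its control in uptake, and serum can change their spreading and differentiation.

Uptake is the main concern. A twofold deficit in the NEIL2 line would mimic the proposed effect if only the UTR reporter were measured, and differences of that size between lines are possible. However, the plasmid without the UTR goes into parallel wells of both lines. The two plasmids differ by only a few hundred bases and use the same reagent, so poorer uptake should lower both readings by the same factor. To create a false result, one line would have to take up one nearly identical plasmid half as well as the other, which is implausible. Differences in cell coverage or general promoter activity cancel in the same way, as does any difference between plasmid preparations used in both lines.

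Timing could matter if GFP had accumulated before repression began. Here the extra NEIL2 is present before transfection, and GFP matures quickly relative to 16 hours. Halving its production should therefore roughly halve its fluorescence, provided the images are not saturated.

If the supposition holds, the NEIL2 line should give about half the control line's background-subtracted fluorescence with the UTR-GFP plasmid, and about the same fluorescence with plain GFP. The two plasmids need not match within a line, since the UTR may itself affect expression. The most reliable summary is the UTR-GFP to plain GFP ratio in the NEIL2 line divided by that ratio in the control line, which should be about 0.5 even if the lines transfect somewhat differently.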